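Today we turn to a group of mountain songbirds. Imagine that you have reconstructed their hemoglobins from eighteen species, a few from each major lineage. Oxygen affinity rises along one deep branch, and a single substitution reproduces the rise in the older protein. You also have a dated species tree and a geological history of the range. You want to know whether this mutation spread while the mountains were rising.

Before you reach for the geology, ask where the mutation's date comes from. It comes from the branch, and the branch assignment comes from eighteen birds. If several of their lineages acquired this useful residue separately, the software may assign it to their common ancestor. You would then be matching uplift to an event that never happened there.

Doesn't the oxygen curve protect you? No, because a misdated residue can work perfectly well. Affinity might even have risen on that very branch through a different substitution.

So fill in each lineage, especially its earliest branches, and add close outgroups, using transcriptomes where necessary. Recompute the tree and both ancestors. Inspect the site's posterior probabilities, count its origins, and subsample to see whether its placement settles as birds are added. Then retest the candidates in the updated older protein.

If one well-supported origin remains, compare that branch's age range with the uplift. If several appear, date each separately. Until you know which, your geological story rests on an unchecked date.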